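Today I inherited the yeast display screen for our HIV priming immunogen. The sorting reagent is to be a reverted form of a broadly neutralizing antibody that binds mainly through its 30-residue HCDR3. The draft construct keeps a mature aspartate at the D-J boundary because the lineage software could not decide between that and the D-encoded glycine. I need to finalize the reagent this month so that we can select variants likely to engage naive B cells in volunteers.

The essential step is to leave that position open, search unexposed people's repertoires for the same D-J junction, and take whichever residue is most frequent. The software is trying to recover one donor's ancestor, but our volunteers will have made their own junctions. Trimming, added nucleotides and the J segment's contribution could make both aspartate and glycine minority choices. Leaving aspartate in is no safe compromise, since it may help binding and let inadequate variants through every sort.

Here is my order of work.

1. I will obtain deep heavy-chain repertoires from several unexposed donors. These precursors can be rarer than one in a million, so I want hundreds of millions of sequences or more.
2. I will revert every clearly templated D and J residue.
3. I will build an amino acid pattern from the D motif through the J-encoded end of HCDR3, preserving the spacing and anchoring the end. The boundary position gets a wildcard, and mutated D positions accept the germline or mature residue.
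4. I will search 30-residue loops first, placing no constraint on the V-D junction. If few match, I will include other long loops.
5. I will count each clonotype once per donor so that expanded clones cannot dominate. For each of the twenty amino acids, frequency is its count divided by all matches.
6. I will put the leading residue into the reagent, even if I expect the sorts to become harder.

Before ordering, I need to see that residue in independent clonotypes from different people, and it must stay ahead as I remove each donor in turn. If counts are low or close, I will record the choice as uncertain.

This approach has little evidence behind it and has not been shown to improve human priming. Our reagent will also represent just one junction and may retain other mature residues, so I will plan to test the selected variants against diverse natural junctions.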